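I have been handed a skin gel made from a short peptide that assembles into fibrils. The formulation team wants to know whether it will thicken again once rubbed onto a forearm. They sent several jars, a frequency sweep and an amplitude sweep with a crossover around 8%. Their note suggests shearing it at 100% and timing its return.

My first concern is what rubbing does. A finger travels many times the film's thickness, so 100% is gentle. I would probably see G″ above G′, but enough fibrils might remain to reconnect easily. I could report excellent healing for something that loses most of its stiffness on skin. I need to reach about 700%.

I will find a linear probe strain, perhaps 0.05% at 1 Hz, and wait for a steady starting G′. Then I will work upward from 100% to 700% in hundreds, shearing for 3 minutes and probing for 30 each time. Every recovered modulus gets expressed as a percentage of that starting value.

Could repeated shearing alone explain a decline? To find out, I will give separate fresh loadings three cycles at either 100% or 700%, with 10 minutes on and 50 recovering. The harsher result will drive my advice.

I must watch for ejected gel and recheck poor recovery on rough plates. The evidence behind this comes from a narrow range of gels, so our peptide may prove more resilient.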